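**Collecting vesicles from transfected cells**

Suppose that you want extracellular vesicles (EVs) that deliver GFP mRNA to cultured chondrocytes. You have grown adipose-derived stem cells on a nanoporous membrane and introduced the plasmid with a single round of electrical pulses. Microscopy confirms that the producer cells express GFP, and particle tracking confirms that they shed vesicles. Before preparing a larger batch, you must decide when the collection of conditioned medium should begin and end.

Start saving medium at the moment of poration, and measure both cargo and particles through the first hours. Intuition suggests that transcription, packaging and export should take turns, placing the best harvest at 16–24 hours. That estimate can be half a day late. Vesicle mRNA can be highest at about 8 hours, together with cellular mRNA, whereas particle release is highest at about 12. The cargo then falls away rapidly, even though the cells remain rich in transcript and continue secreting.

To find your window, harvest and renew the medium every 4 hours for 32 hours. Do the same for untreated cells and cells pulsed without plasmid, because poration itself increases particle output. Separate the small EVs by size exclusion, as these carry most of the intact message. Count the particles in each interval to obtain N. Digest the extracted RNA with DNase, then use RT-qPCR with synthetic mRNA standards to obtain the copy total, M. Include reactions lacking reverse transcriptase to distinguish an early RNA peak from plasmid carryover.

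Next, calculate each interval's loading, M/N. For every candidate endpoint, sum from time zero to obtain the yield, ΣM, and the loading of the combined material, ΣM/ΣN. End collection once additional intervals supply many vesicles but little message. A 0–16-hour window is a sensible first choice because it spans both peaks, while ending at 8–12 hours may trade some yield for richer vesicles. Finally, verify that the pool holds full-length mRNA and directs GFP production in the chondrocytes.

Loading seems connected to the poration response, in which mTORC1 is suppressed and autophagy rises. Recovery may explain the decline, but this is unproven, and you can examine it by following phospho-S6 and LC3-II in parallel. The timings also rest on a narrow base, and 4-hour sampling could hide a brief lag. Measure again for different cells, transcripts or pulses, and do not carry the schedule over to chemical transfection or stable lines.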